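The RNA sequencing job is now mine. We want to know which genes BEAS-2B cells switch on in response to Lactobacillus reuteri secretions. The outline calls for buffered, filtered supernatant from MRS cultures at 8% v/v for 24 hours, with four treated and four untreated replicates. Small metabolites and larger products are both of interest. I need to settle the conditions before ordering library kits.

The 8% dose has to change. Plain MRS halves this line's MTT signal at around 3% in a day, and it causes most of the buffered supernatant's toxicity. I would be sequencing broth-injured cells and calling the result a response to bacteria. Adding an 8% broth arm would only give me two injured groups. Doses from other lines won't help either: H69 needs ten times as much broth for the same loss, conceivably through stronger enzymatic and antioxidant defences.

I'll start with an MTT plate in the medium intended for sequencing. It gets uninoculated, pH-matched MRS in twofold steps from 40% to below 0.1%, plus untreated wells and cell-free blanks. At 24 hours I'll subtract the blanks and divide by the untreated signal. The highest concentration giving about 90% is my ceiling.

Then I'll run supernatant and broth side by side at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, normalising to broth only at or below that ceiling. I can't be confident that such dilute secretions will still move transcription, so a small qPCR pilot comes before any libraries. Tolerated broth might shift some genes too, so it needs its own sequencing arm.

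If I need more exposure to large products, I'll take the 10 kDa retentate and dilute it in RPMI-1640 instead of MRS. That raises the dose that halves the signal six- to ninefold. Toxicity still appears from about 5% over 48 hours, so I would retest it at my own time point, beside identically processed broth. It also discards the small metabolites we care about, which makes it only a supplementary arm.

I'll budget for three groups of four: untreated cells, supernatant at or below the ceiling, and broth at the same dose. Supernatant versus broth will be the main contrast, and the MTT plate goes first.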